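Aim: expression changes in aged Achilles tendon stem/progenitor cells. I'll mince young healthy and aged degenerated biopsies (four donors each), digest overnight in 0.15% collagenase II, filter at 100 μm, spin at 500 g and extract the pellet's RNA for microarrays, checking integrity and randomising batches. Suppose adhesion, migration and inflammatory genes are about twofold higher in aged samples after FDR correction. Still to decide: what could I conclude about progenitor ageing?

If I imagine this result proving wrong despite intact RNA, randomised batches and FDR correction, I have to ask which cells supplied the RNA. None of those checks tells me. My first thought is that blood and endothelial cells might persist in culture, although passaging would usually dilute them. But I have no culture step, or any other progenitor selection. A 100 μm filter passes essentially all single cells, and 500 g pellets them together. I am profiling tenocytes, vascular cells and leukocytes, with progenitors probably making up only a few percent.

Could that mixture give a twofold difference? If a transcript is roughly 100 times more abundant in macrophages than in the other cells, raising their RNA share from 2% to 5% doubles the signal without any cell changing its expression. Degenerated tendon commonly has more vessels and inflammatory cells, and adhesion, migration and inflammatory genes are just what they would contribute. By contrast, progenitors supplying 5% of a transcript would have to increase it about twentyfold to double the total. Composition is the likelier explanation.

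The overnight digest also worries me. Hours in warm collagenase induce stress and inflammatory transcripts, often by more than twofold, while leaving RNA integrity excellent. Identical handling cancels only the shared response, and degenerated matrix may release its cells sooner. Finally, all my aged samples are degenerated, so I cannot separate age from disease.

I could conclude only that unselected digests of aged, degenerated tendon express these genes more highly than digests of young, healthy tendon, probably in large part because their cell mixtures differ. I could not attribute this to progenitor ageing. For that, I would sort progenitor-enriched cells after a shorter digest, excluding CD45-positive and CD31-positive cells, or expand colony-forming cells to a matched early passage and verify their identity. I would also add aged, non-degenerated tendon and snap-freeze part of each biopsy to check for digestion effects.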